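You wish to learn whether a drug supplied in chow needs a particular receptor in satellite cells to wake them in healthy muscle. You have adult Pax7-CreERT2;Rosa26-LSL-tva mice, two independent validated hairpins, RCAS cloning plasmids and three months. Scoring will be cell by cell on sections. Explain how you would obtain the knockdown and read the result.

Model answer: Off-target silencing is covered by having two independent hairpins. The harder matter is that the available tool works best in the state that the treatment is supposed to produce. If its preference is taken for a requirement, the experimenter induces that state beforehand and leaves the treatment little to do. Injuring muscle to give RCAS dividing cells would activate them with or without the drug, and the receptor could wrongly seem irrelevant.

Injury can be unnecessary, because concentrated RCAS given repeatedly by vein can transduce a scorable set of satellite cells in undamaged muscle. Since this has not held in every laboratory, first measure the proportion of Pax7+ cells labeled, and use it to set the dose and number of sections.

Put each hairpin, and a scrambled control, into RCASBP(A) with mCherry. From the third day after tamoxifen, give three daily tail-vein injections, then assign drug or plain chow. Harvest three weeks after the final injection. Scrambled-labeled single cells on plain chow should be over 95% Pax7+ and under 5% MyoD+. If the receptor is needed, the drug should raise MyoD and fiber labeling in scrambled mice, but less with either targeting hairpin.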